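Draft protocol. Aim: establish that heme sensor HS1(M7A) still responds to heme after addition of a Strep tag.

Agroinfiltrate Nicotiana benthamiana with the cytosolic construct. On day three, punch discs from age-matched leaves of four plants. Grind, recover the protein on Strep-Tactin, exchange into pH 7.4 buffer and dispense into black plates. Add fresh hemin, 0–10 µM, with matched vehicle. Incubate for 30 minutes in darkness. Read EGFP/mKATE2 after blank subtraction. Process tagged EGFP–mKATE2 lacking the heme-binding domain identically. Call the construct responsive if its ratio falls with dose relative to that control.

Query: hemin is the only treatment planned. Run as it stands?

With hemin as the only treatment, the main question is whether the sensor has room to respond. A sensor already filled with endogenous heme could be perfectly functional and show no further quenching. That would matter in intact leaf discs, or with the tightly binding parent HS1. Here, though, M7A weakens binding, and capture, washing and buffer exchange give bound heme the chance to leave. I'd expect a substantial empty fraction by the time the protein reaches the plate, so a heme depletion treatment seems unnecessary.

Oxidation state comes next. Hemin supplies ferric heme, which M7A binds more weakly than ferrous heme. Still, a titration reaching 10 µM should produce appreciable binding, and you need a dose-dependent fall rather than full saturation or an affinity estimate. I don't see a need for reductant to meet that aim.

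Could the ratio fall without binding to the sensor domain? Hemin absorbs light and can quench nonspecifically at micromolar concentrations, but your identically processed construct lacking that domain experiences the same optics, and your criterion is relative to it. Fresh hemin and matched vehicle limit aggregation and solvent artifacts. Purification removes most chlorophyll and other leaf fluorescence, while the buffer controls the pH sensitivity of the fluorophores. Uptake and cellular heme breakdown no longer enter into it.

Yes, run it as it stands. I'm fairly confident that hemin alone will reveal a functional tagged sensor, and a fall beyond the control would support your claim that it still responds to heme.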